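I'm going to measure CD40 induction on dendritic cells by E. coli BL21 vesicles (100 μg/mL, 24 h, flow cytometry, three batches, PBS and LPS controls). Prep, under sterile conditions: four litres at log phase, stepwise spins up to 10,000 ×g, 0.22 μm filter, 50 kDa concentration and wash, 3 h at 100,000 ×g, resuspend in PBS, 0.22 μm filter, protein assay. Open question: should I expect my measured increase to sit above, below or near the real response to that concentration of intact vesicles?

The comparison is between this preparation and an ideal one containing only intact vesicles at the same protein concentration. Surviving bacteria could multiply and inflate the response, but they would have to escape centrifugation and two 0.22 µm filtrations, the last after resuspension. With sterile handling this is very unlikely, and plating an aliquot confirms it.

Non-vesicular material is more plausible. Free LPS aggregates and large protein complexes can survive a 50 kDa wash and pellet with vesicles, and subtracting the PBS control does not remove their contribution. However, the vesicles are themselves rich in potent LPS and lipoproteins. Dendritic cells respond strongly to nanograms of LPS per millilitre, whereas this dose probably supplies tens of micrograms or more. Extra free LPS should add little to a response already at its plateau.

The dose could also be inaccurate, because the protein assay counts contaminants and broken vesicles, and membrane proteins respond differently from an albumin standard. Filtration losses do not matter, since protein is measured afterwards. A remaining error of roughly twofold would matter on the steep part of the curve, but here it would probably take a hundredfold shortfall to leave the plateau.

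The measured CD40 increase in viable cells should therefore sit near the real response to 100 µg/mL of intact vesicles, with a strong rise comparable to a saturating LPS control. Agreement among the three batches will reflect that ceiling, so comparing their potency would require much lower doses.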